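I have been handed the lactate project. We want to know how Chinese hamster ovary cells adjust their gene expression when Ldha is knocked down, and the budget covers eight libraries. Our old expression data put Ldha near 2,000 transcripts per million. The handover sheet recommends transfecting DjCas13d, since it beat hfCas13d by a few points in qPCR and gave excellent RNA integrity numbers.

The figure that matters to me is 2,000, which puts Ldha well within the top 5% of transcripts. Bound target switches on Cas13d's cutting of other RNAs, so this much target will switch on a lot of enzyme. DjCas13d could push hundreds of genes up or down without visibly harming rRNA, and I would mistake that for metabolic adaptation.

I will use hfCas13d, which should deplete Ldha nearly as well with far fewer stray changes. If depletion disappoints, I will try new guides. Lowering the DjCas13d dose is no dependable fix, because even weak activity can distort expression.

Published experience is mixed and may not carry over to hamster cells, so I need my own check. I will co-express untargeted mCherry and, at 48 hours, divide its signal with the Ldha guide by its signal with the non-targeting guide for each enzyme. A ratio repeatedly below one warns of bystander cutting, though one proves nothing.

My libraries will be four targeting and four non-targeting, all with hfCas13d. I will confirm important hits by siRNA.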